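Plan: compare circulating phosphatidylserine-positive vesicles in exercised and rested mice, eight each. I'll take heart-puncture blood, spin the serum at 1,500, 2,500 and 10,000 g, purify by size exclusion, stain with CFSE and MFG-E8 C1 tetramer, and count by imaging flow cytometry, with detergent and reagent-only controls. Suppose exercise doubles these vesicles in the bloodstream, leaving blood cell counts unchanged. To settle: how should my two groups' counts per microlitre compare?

Your counts will include both the vesicles that were circulating and any made in the tube, so the clotting step needs sizing up. Mouse blood contains roughly a million platelets per microlitre. During clotting, thrombin activates them within minutes, and some shed phosphatidylserine-positive vesicles. At a rough yield of one to ten per platelet, that adds one to ten million per microlitre. The circulating population detectable by cytometry is uncertain, but roughly ten thousand to a million per microlitre is a reasonable working range. The added vesicles could therefore match your signal or, more probably, greatly exceed it.

Your later steps won't separate the two. The spins remove cells and larger vesicles, but small platelet vesicles remain and co-elute on size exclusion. They stain with CFSE, bind the tetramer and dissolve in detergent, so every control would look fine. The clot can also trap some of the original vesicles, further weakening the signal.

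With platelet counts unchanged, the background should be broadly similar in both groups. If the resting level is one unit and clotting adds ten, you will compare twelve with eleven, a rise of only 9%. Even a background equal to the resting level reduces the doubling to 1.5-fold. To see 1.8-fold, it would have to be no more than a quarter of the resting level, which is unlikely in serum. Any effect of exercise on platelet reactivity could shift the ratio independently.

I would expect high, similar counts in both groups, perhaps slightly higher after exercise, with the true doubling largely hidden. Draw blood gently into citrate or ACD, ideally with prostaglandin E1 and from the vena cava, since heart puncture can itself trigger clotting. Spin promptly, twice at 2,500 g for 15 minutes at room temperature, and purify that plasma. The ratio should then approach two.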